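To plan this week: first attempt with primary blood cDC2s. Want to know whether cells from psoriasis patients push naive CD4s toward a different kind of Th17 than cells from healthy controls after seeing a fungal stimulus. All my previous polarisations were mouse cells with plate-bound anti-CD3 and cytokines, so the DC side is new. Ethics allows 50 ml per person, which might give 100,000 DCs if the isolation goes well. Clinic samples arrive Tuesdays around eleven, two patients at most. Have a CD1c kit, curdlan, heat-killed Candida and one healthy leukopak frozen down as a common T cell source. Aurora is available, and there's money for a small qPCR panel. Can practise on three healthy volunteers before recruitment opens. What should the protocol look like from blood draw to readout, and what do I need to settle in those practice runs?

I'll stimulate fresh cDC2s, provisionally for 48 hours, then add naive CD4s from the leukopak, running a matched healthy control each Tuesday with the same processing delay. Monocyte-derived DCs take many hours to activate TGF-β after these stimuli, and adding T cells before then favours IL-17/IFN-γ double producers. Blood cDC2s may differ, so I'll test the timing.

- On Tuesday, I'll separate PBMCs within two hours and run the CD1c kit, including its depletion step. A small aliquot will cover purity, CD14, CD5 and CD163, since subset proportions may differ in psoriasis.

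- I'll plate 5,000 DCs per round-bottom well with medium, curdlan at 50 µg/ml or Candida at one yeast per DC. Triplicates need 45,000 DCs, leaving room for poor yields. Both stimuli settle, so I'll mix before each addition.

- On Thursday, I'll freeze some supernatant for IL-23 and IL-1β, then add 50,000 rested, CellTrace-labelled naive CD4s in a final 200 µl. I'll skip washing to avoid losing DCs, and include T cells alone and an anti-CD3/CD28 plus cytokines reference. The DC wells get no polarising cytokines, which would mask differences.

- On co-culture day five, I'll replace half the medium. On day seven, I'll save supernatant and restimulate for five hours with PMA at 50 ng/ml, ionomycin at 1 µg/ml and brefeldin A.

- The Aurora panel will cover viability, CD3, CD4, IL-17A, IL-17F, IFN-γ, GM-CSF, IL-22 and IL-10. Bulk qPCR for RORC, TBX21, IL23R and MAF will be supporting evidence only.

The first practice run needs to settle yield, purity above 90% and survival to 48 hours, adding low-dose GM-CSF throughout if survival is poor. With one stimulus, it will also compare overnight and 48-hour priming, plus overnight priming with 20 ng/ml active TGF-β1 in the co-culture. If neither change lowers the double-producer fraction, overnight is probably enough and is easier on the DCs. The second will compare stimulus doses and day seven against day ten. The third will rehearse the final protocol on clinic timing.

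My main hurdle is getting at least 200 IL-17+ events per stimulated condition, because human naive cells polarise far less readily than mouse cells. If I fall short, I'll keep only the better stimulus and pool more wells.

Before recruitment, I'll reserve one serum lot, confirm naive purity above 95% and fix one priming time and one primary endpoint, the IFN-γ+ fraction of IL-17+ cells, reported alongside total IL-17+ frequency. HLA mismatch will add noise, so I'll record proliferation and provisionally aim for ten people per group, ideally off systemic treatment.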